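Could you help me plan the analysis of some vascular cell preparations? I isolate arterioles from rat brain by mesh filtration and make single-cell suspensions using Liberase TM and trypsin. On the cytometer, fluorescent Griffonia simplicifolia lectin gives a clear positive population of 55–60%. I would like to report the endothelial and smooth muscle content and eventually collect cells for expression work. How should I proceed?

In rat brain arterioles dissociated with those enzymes, Griffonia lectin labels vascular smooth muscle, while CD31-positive endothelial cells remain unstained. Your 55–60% is therefore probably smooth muscle. Borrowing the endothelial interpretation from mouse brain would misname those cells and could inflate your endothelial estimate twofold or more.

The evidence is narrow, and not every lab sees the same thing, so treat the second step below as the deciding one.

1. Keep the starting material clean. After removing meninges and myelin, pass gently digested cortex through a 10 µm mesh and dissociate what stays on top. Capillary pericytes and parenchymal cells go into the filtrate, which should stay separate.
2. Run a pilot tube containing both lectin-FITC and anti-CD31-PE. You want two distinct groups, each bearing one label. If a sizeable group bears both, you cannot identify smooth muscle by lectin alone.
3. Add a viability dye and anti-CD11b in separate colours. This keeps dead cells, microglia and perivascular macrophages out of your cell-type gates.
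4. Divide the number of lectin-positive cells lacking both CD31 and CD11b by all live singlets, and multiply by 100. That is your smooth muscle percentage. Take the endothelial percentage from the CD31 gate.
5. For collection, switch to PE antibodies for both CD31 and CD11b. Remove those cells with anti-PE magnetic beads and save them, then recover the lectin-stained cells with anti-FITC beads.
6. Run quantitative RT-PCR on the recovered cells, the saved PE fraction and whole cortex. Look for higher Acta2 and Myh11 in the recovered cells, with lower endothelial, myeloid, glial and neuronal transcripts.

Pending confirmation, label your graph "Lectin-positive cells, presumptive vascular smooth muscle (%)". Redo the pilot if you change lectin, enzymes or disease model, and test separately before applying this reading to sections, capillary pericytes, other organs or other species.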